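When repeated simulations of a ring-shaped peptide settle on one structure, a hasty reader declares the search complete. Yet all may be stuck behind the same barrier, which requires neighbouring backbone angles to flip together. Hotter runs or another protocol can yield a different shape.

Binding measurements by magnetic resonance can be similarly persuasive. Following one proton per molecule gives a tidy order of affinities, but following another can reverse it, for unknown reasons. In both cases, apparent certainty rests on a condition that was never varied.

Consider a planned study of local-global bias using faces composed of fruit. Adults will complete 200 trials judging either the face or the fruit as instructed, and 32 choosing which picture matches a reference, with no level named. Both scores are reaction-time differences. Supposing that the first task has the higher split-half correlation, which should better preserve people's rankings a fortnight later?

The two halves correspond to the repeated simulations, and the testing day to the chosen proton. Neither half samples another day, so their agreement may overpromise persistence.

The analogy cannot identify the steadier task. That knowledge comes from conventional compound figures, where retest can reverse the split-half order. Instructed bias retests at just 0.3-0.4, probably because both halves share a transient state. Undirected matching can approach 0.7, although support for its reaction-time version is slender. Even a corrected split-half from 32 trials is too loose to exclude that.

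Provisionally, then, expect matching to win. Since these pictures may behave differently, run both sessions and bootstrap participants for both correlations. If matching's retest equals or exceeds a low split-half, add trials before considering its removal.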